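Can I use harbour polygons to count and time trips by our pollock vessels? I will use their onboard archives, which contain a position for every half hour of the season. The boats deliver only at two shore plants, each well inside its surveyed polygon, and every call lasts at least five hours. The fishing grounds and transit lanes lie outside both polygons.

Yes. Polygons merge trips when a call leaves no position inside the zone, as can happen with a silence, a misplaced boundary or a very brief stop. Your archives cover every half hour, your zones contain the plants, and each call lasts long enough to leave about ten positions or more. No call can be hidden. Start a trip when the vessel leaves a polygon and end it at the next entry, allowing for the short run to the dock if you want dock-to-dock hours. Count and time those trips directly.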